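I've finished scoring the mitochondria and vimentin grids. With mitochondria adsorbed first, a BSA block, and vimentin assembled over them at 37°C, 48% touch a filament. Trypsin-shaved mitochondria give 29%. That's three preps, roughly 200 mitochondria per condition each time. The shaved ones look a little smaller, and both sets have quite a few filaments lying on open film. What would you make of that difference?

I wouldn't yet read it as evidence of a protein tether. Smaller mitochondria get hit by fewer filaments by chance, and with plenty on open film, both percentages could include a lot of accidental contact. For randomly placed filaments, going from 48% to 29% needs nearly a halving of the encounter rate. Slight shrinkage alone is unlikely to do that, but shrinkage plus a lower filament density could.

Density matters particularly because vimentin is very sensitive to trypsin, and a little carryover could clip its head domain and impair assembly.

You can settle much of this with the images you have:

1. Measure mitochondrial diameters and filament length per area of open film in each condition. Fewer or shorter filaments on the shaved grids would suggest carryover.
2. Move each mitochondrial outline to many random positions on nearby film and score contacts by the same rule. This gives a chance rate that accounts for both size and density.
3. Compare observed with chance for each prep, treating the three preps as your paired replicates. An excess that consistently shrinks after shaving supports a surface protein contribution. If both conditions sit at chance, these grids don't demonstrate binding.

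For the next run, stop the trypsin with excess soybean trypsin inhibitor and wash the mitochondria before adsorption. Include a mock digest with the same spins, and a control with trypsin and inhibitor premixed. Run vimentin incubated with the shaved mitochondria on a gel to check for clipping. Blot for Tom20, which should be lost, and an intermembrane space protein, which should survive if the outer membrane is intact.

To lower the background, try half the vimentin and compare casein with BSA on mitochondria-free grids. If you block only on ice, also test a second block on those blanks for 15 minutes at 37°C, adding protease inhibitors when you use it with mitochondria. Cold-blocked Formvar can remain sticky for microtubules once warmed, though that may not hold for vimentin or other films. If chance contacts still dominate, mix mitochondria with preformed filaments in suspension, float them through a density gradient and blot for vimentin. Flotation is better than pelleting here because free filaments pellet too.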